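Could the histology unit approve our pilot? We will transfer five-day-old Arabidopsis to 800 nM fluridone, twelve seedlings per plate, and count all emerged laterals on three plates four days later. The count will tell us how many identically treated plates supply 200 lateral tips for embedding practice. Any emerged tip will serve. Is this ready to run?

Your tally covers root grown both before and after a treatment, and pooled figures can mask opposing local changes. Such changes are expected here: fluridone promotes laterals on the earlier root and curbs them on the later. Someone using the total to judge the drug's action could overlook both effects.

For that to mislead you, though, your answer would have to depend on where the laterals arise. Since any tip will serve, the net number is exactly what you need, however the two regions contribute to it.

Please run the pilot as written. Divide 200 by the mean number of laterals per plate, round up, and add your usual allowance for handling losses. Harvest the main batch at the same age as the pilot.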